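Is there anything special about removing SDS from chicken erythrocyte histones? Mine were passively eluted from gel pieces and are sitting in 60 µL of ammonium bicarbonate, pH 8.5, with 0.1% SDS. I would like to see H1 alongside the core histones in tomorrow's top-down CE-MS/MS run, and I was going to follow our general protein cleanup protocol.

Best answer: Most protocols use acetone precipitation, which in basic eluates like yours can make H1 undetectable and introduce misleading +98 Da satellites, even when done quickly on ice. Use about 25% trichloroacetic acid, which retains H1 in a pellet you can redissolve. Add 20 µL of 100% (w/v) stock dropwise, mix, ice for 30 minutes, and spin at 10,000 × g for 10 minutes at 4 °C. Use ice-cold acetone only for two brief 500 µL washes of the acidified pellet, and dry it off fully before adding any basic buffer.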